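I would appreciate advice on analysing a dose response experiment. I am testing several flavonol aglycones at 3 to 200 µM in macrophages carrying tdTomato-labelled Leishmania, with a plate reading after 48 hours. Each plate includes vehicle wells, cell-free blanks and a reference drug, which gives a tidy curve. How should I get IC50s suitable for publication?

The usual first move is to subtract the blanks and fit the remaining signal, but that can badly understate potency. From tens of micromolar, flavonol aglycones can produce red background that persists after washing, probably because the cells retain compound. Cell-free blanks miss it, and your reference curve cannot exclude it.

Base the IC50s on microscopy instead. Infect and treat chamber slides beside your next plates, then fix, stain with Giemsa and count amastigotes under oil in 200–500 macrophages per culture. The infection index is percentage infected multiplied by mean amastigotes per infected macrophage. Calculate inhibition as 100 × (1 − treated index/vehicle index) and fit by nonlinear regression.

Evidence on where interference begins is sparse, so find your own limits by reading washed, uninfected macrophages at every dose. Reject fluorescence wherever their signal exceeds vehicle variation or infected wells brighten with dose. The remaining doses support a fluorescence IC50 only if they bracket 50% inhibition.

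Finally, measure macrophage toxicity at 48 hours and report CC50/IC50, because a ratio near 1 may reflect host damage.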